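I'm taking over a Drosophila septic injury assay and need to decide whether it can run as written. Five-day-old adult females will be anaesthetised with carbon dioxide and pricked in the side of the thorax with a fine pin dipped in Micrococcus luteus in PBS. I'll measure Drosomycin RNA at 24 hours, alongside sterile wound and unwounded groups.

A needle, a watery inoculum and animals needed intact tomorrow remind me of the trouble with early third instar larvae. Their soft bodies are under pressure, and a puncture in PBS regularly lets gut and fat body burst out. For them I would apply the bacteria first, prick under mineral oil, and hold them in it on ice for ten minutes.

That failure involves a yielding wall squeezing loose organs towards the hole. My flies are adults, and the pin enters a rigid thorax filled mostly with anchored flight muscle. Pricking there with an aqueous inoculum is the standard method, and flies routinely recover from it. I have no reason to import the larval procedure.

The plan is ready. I'll prick as written, let the flies wake in fresh vials, and collect all three groups at 24 hours.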